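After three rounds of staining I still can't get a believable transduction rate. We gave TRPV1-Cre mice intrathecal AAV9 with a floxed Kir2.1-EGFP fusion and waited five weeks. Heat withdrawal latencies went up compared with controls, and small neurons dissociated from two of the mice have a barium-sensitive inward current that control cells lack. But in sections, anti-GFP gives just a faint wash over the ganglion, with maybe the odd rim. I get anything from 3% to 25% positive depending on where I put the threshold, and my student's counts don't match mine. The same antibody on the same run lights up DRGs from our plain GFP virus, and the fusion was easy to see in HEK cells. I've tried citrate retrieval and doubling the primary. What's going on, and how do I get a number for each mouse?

Most likely the fusion is working but is too sparse to see. A little Kir2.1 is enough to quieten a neuron, and it is spread through membrane and axons, whereas plain GFP fills the soma. HEK cells express far more. Your controls argue against a staining fault, so I'd stop adjusting thresholds and count the RNA, which doesn't depend on how much protein accumulates.

Run RNAscope or HCR for EGFP, or WPRE if present, with Trpv1 and a pan-neuronal probe. Use four or five spaced sections per ganglion from matched lumbar levels, scoring at least 300 nucleated neurons per mouse, including at least 200 Trpv1-positive ones. Count blind with fixed imaging settings, calling a neuron positive above the mean plus two standard deviations of background in matching sections given a negative-control probe. Report the percentage of Trpv1 neurons containing transgene mRNA. Report Trpv1-negative cells separately, since some will express the transgene too.

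Pilot it on spare sections alongside plain GFP and uninjected ganglia, checking RNA quality with a positive-control probe. Probes can also bind vector DNA, including unrecombined genomes, so score cytoplasmic signal and include an RNase-treated section. Measure leak in Cre-negative mice given the same virus, since uninjected tissue cannot reveal it.

If your remaining tissue has poor RNA, try tyramide amplification with more dilute primary, though it may undercount and rims may still be hard to separate from satellite glia. RT-qPCR on spare unfixed ganglia gives a relative level per mouse, but no percentage. For future cohorts, a 2A-linked nuclear reporter would make counting easy.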